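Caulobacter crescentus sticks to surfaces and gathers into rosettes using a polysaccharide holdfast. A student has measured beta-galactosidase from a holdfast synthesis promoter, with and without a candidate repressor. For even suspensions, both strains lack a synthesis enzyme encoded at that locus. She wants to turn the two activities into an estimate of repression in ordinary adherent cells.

Simply dividing her activities could credit normal cells with repression that exists mainly when synthesis is blocked.

Let wild-type activity be B. Losing the repressor gives BR, losing the enzyme gives BM, and losing both gives BRMI, where I represents their interaction. Her ratio is BRMI/BM = RI. Thus M cancels but I remains, and a doubling could mean R = 1 and I = 2.

She must assay all four genotypes together, homogenizing whole cultures. The holdfast-producing pair gives R, her answer. Dividing the two pairs' ratios gives I, which existing evidence is too limited to predict.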